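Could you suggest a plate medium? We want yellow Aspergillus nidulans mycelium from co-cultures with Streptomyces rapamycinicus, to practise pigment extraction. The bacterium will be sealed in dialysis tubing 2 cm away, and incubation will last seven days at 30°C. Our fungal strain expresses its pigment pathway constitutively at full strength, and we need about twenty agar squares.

You might fear getting bacterial cells in your samples, but the tubing holds them back.

The plan does resemble those in which many consumers depend on one scarce supply, so that each performs poorly. A second drug can slow another's export from cells, for instance, possibly by occupying the transporter that both need. Likewise, wild-type A. nidulans barely colours when it grows densely near this bacterium, perhaps because each cell gets too little inducer.

That explanation requires the colour to depend on the shared inducer. Your strain runs the pathway without it, so additional hyphae have no signal to compete for.

Use ordinary Aspergillus minimal agar throughout the plate, with 1% glucose, 10 mM nitrate and any supplements the strain requires. Let the mycelium grow as thickly as it will, then cut 1 cm squares and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20).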